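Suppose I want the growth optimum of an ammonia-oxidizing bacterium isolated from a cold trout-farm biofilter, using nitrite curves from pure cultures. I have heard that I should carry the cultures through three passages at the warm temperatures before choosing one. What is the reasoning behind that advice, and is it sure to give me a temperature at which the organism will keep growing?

No, three passages do not guarantee lasting stability, but they test much more than one batch does.

Nitrite N accumulates as dN/dt = qX, where X is biomass and q is activity per unit biomass. In balanced growth, q is constant and X rises exponentially, so the slope of ln N approaches the growth rate. However, cells can keep metabolizing for a while at temperatures that do not sustain growth.

An inoculum fraction f allows log₂(1/f) doublings before the culture regains its previous density. With f = 0.2, one batch spans about 2.3 doublings, whereas three span about seven, giving a delayed decline more room to appear.

In a cold-adapted soil archaeon, rates at the initially fastest temperature can fall with every transfer, so one batch overstates the optimum. Whether your bacterium shares this behaviour is unsettled, so regard its first peak as provisional.

Transfer triplicates at that peak and the next warmer temperature, using 20% v/v at 600–700 μM nitrite. Compare slopes over three passages, step cooler if they keep falling, and adopt the fastest temperature with steady slopes.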